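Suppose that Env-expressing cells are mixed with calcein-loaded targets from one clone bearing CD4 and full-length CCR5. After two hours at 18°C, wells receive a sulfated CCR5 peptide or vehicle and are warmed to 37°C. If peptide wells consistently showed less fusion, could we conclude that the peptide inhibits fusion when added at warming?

One schedule serves both groups, which can mislead when the things compared work best under different conditions. That happens when CCR5 lacking its N-terminus is compared with the intact receptor. The truncated form appears to engage Env slowly, and only with peptide bound, so it needs peptide throughout a warmer hold, near 27°C.

Here, however, every target carries the same complete receptor. It needs no peptide, 18°C is its proper arrest temperature, and both groups reach the moment of addition in the same state. Keep the schedule, score fusion after two hours at 37°C, and read a reproducible decrease as inhibition by the added peptide.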